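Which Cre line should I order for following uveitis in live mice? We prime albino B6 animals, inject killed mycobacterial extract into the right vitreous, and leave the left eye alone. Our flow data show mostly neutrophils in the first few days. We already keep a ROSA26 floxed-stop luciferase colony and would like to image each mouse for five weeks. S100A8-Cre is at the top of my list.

You will be viewing the eye in an intact mouse, so it has to stand out from the lids and skin around it. For that, order LysM-Cre (Lyz2-Cre). S100A8-Cre is nominally more specific, but it can give no reliable difference between eyes even when the infiltrate is mostly neutrophils. Its exposed skin glows before induction, which may mask the eye. That explanation is untested and the evidence for the ranking is thin, so start with a pilot.

1. Image before induction, and exclude mice whose ocular signal lies over two standard deviations from their genotype's mean.
2. Give luciferin from one aliquoted batch ten minutes before imaging. Dilate the pupils with phenylephrine, and shield the ears and snout.
3. Average three or four exposures, starting at three minutes each and adjusting for brightness. Expect repeats to differ by up to about a fifth.
4. Measure flux over both eyes and the fur on top of the head.
5. Calculate D = (inflamed eye flux − fellow eye flux) / fur flux at every session. Background can shift severalfold between sessions, so raw change from baseline can greatly overstate inflammation.
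6. Confirm uveitis by optical coherence tomography. Check that D exceeds baseline and sham-injected values and follows your flow time course.

If diseased eyes show no contrast, excise the globes, remove the periocular tissue, and image them again. A difference that appears only then suggests masking. Commit to a line only once it gives contrast in the living animal.

LysM labels myeloid cells broadly, so keep using flow for the neutrophil share. D is a relative measure that neither counts cells nor separates intraocular from periocular inflammation.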